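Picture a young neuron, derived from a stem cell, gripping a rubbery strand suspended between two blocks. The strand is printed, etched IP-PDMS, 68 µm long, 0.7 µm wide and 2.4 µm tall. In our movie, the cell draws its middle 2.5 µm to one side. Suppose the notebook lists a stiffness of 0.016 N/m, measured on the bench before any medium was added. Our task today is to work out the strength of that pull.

Most of you have already multiplied and written 40 nN. But neurons usually pull with something like five to ten, so tens of nanonewtons should send you back to the calibration.

Ours was done in air. Put such a strand under liquid and it can become six times easier to deflect. You might blame the incubator, but warmth and two days in medium do little more. Getting wet is what matters. Our provisional answer is therefore nearer 7 nN, and I say provisional because the factor of six has a narrow basis: one material, shape and etch.

Could we calculate our way out? Unfortunately, the wet strand can be three to eight times stiffer than models without prestress say. Perhaps shrinkage tightens it like a guitar string, though that remains untested. So those models cannot supply our stiffness, and we must not borrow their large-deflection factors to rescale a measured one.

Here is what we do. First, we print strands by the edge of the substrate and turn it through ninety degrees, so that an AFM pushes in the direction the neuron pulls. Second, we select a calibrated tipless cantilever within threefold of the expected wet stiffness, here about 0.003 N/m. Third, working in liquid, we press slowly on the rigid substrate and then on the strand's midpoint. Call the rigid slope over the strand slope S. Write this down: k = k_c/[(S − 1)cos²θ], with k_c the cantilever's stiffness and θ its tilt.

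Fourth, we repeat in warm medium over the length of the experiment, pushing out to the full 2.5 µm. If the curve bends, we use the curve itself. Finally, we measure deflection in living cultures, because fixation and drying distort strands, and take F = kδ at the midpoint. A grip nearer the blocks needs a higher stiffness. Make sure that only one neuron is pulling, and watch for recoil when it leaves.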